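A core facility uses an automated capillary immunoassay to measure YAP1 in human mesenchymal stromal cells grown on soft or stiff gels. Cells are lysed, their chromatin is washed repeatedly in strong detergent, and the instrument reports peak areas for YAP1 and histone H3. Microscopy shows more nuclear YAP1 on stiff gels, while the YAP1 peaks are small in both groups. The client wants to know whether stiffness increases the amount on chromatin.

The detergent washes come before detection, so the capillary, like a blot, sees only surviving protein.

Let B be bound YAP1 per cell, r the fraction retained and k the detector response. For equal cell numbers, the signal is S = krB. Hence:

S(stiff)/S(soft) = [r(stiff)/r(soft)] × [B(stiff)/B(soft)].

This tracks binding only if retention is similar and high enough to clear background. Dividing by H3 cannot correct r, because histones stay when YAP1 leaves.

Retention must therefore be raised before lysis. Treat rinsed, intact cells with 1 mM DSP for 30 minutes to link neighboring proteins, then quench with Tris. Trapped YAP1 withstands 6 M guanidine, which clears most background. Wash the pellet thoroughly in PBS, cleave the links with DTT at 70°C for 10 minutes, and assay in compatible buffer.

Crosslinking does not guarantee r = 1, so interpret trends. Native retention also differs among labs without known cause, so compare samples lacking DSP, verify actin removal and consult matched immunofluorescence. For localization alone, ordinary fractionation checked by imaging suffices.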